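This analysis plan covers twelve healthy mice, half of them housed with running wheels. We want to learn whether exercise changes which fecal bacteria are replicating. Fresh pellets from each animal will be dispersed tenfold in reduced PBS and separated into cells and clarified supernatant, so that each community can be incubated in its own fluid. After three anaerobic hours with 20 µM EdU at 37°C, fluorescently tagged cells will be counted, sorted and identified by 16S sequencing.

Mix each supernatant 1:1 with reduced brain heart infusion broth containing hemin before adding cells. Diluted supernatant alone gives essentially no labeling, probably because it cannot sustain replication, whereas the mixture labels about as well as pure broth. Support for this ratio comes from one laboratory, so we will include a pure-broth control. Before booking the sorter, we will measure the positive share of DNA-stained cells and subtract that of a clicked no-EdU control. Group differences will be reported as replication potential in this medium, since the assay does not measure replication inside the gut.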